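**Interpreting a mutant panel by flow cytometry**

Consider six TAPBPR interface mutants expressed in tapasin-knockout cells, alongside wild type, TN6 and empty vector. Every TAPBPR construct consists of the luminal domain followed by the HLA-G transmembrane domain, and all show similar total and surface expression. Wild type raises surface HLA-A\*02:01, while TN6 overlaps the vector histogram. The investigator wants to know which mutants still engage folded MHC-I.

Surface staining rises when TAPBPR helps MHC-I overcome the lack of tapasin. With TAPBPR's native anchor and tail, that help probably includes chaperoning nascent molecules, so even TN6 rescues despite losing binding to folded MHC-I. These constructs, however, already carry an anchor that takes them to the surface, and TN6 sits at baseline. The usual reading is therefore sound. Calculate (mutant − vector)/(wild type − vector) from fluorescence. Values near one indicate retained engagement, a useful proxy for editing, while values near zero suggest its loss.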